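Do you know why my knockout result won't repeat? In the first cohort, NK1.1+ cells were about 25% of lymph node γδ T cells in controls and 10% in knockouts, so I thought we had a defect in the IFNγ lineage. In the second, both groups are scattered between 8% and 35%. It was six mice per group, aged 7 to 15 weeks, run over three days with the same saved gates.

My best bet is that the first difference came from age imbalance or chance. The NK1.1+ fraction changes with age, and 7 to 15 weeks is a wide window. With controls alone spanning 8% to 35%, six mice per group can mislead you.

Next I'd suspect the run day, because NK1.1 is fairly dim on γδ cells and saved gates won't follow staining drift. Low event counts add noise too. If the line isn't fully backcrossed to B6, background also matters, since the antibody misses the 129 and BALB/c alleles and heterozygotes stain more weakly. In FVB/n it stains but favours CD27-negative, IL-17-biased cells, the reverse of B6. Mixed lines are hard to predict, so with any FVB ancestry, plot NK1.1 against CD27 before reading it as the IFNγ lineage.

You can separate most of these with your existing files. Regate blind to genotype, using each sample's CD3-negative NK cells as the positive reference, then plot both cohorts by age, day, sex and litter. NK brightness shifting by day suggests staining or instrument drift, while differences between mice on one day suggest alleles.

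For the repeat, use sex-matched littermates aged 8 to 10 weeks, with both genotypes in every run and a fresh FMO. Take the same nodes each time, as subsets differ by site, and collect at least 1,000 γδ events. Allow about ten per group, and add CD27 and intracellular IFNγ after PMA and ionomycin, since even in B6, NK1.1 marks only part of that lineage. If those also overlap, there's probably no substantial defect.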